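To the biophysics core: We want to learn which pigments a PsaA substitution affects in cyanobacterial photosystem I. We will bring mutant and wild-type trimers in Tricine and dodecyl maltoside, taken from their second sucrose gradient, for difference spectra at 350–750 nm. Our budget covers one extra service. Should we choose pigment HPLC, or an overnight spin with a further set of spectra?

Thanks for asking. You would be treating everything that travels with the complex as part of it. When a method can't distinguish residents from neighbours, it overstates residence. Microscopists meet this when a protein on the rim of a clathrin-coated membrane pit overlaps an adjacent pit, a caveola, and gets assigned there.

Your neighbour is loosely bound carotenoid, which can remain in unequal amounts after two gradients. Extra in the wild type would make your mutant look depleted at 350–520 nm, and extra in the mutant would make it look enriched. HPLC pools loose and integral molecules, so it could endorse either error.

Choose the spin. We will measure aliquots, dilute the rest twofold without sucrose, and run both on 10–30% gradients with 0.05% dodecyl maltoside at 240,000 × g for 12 hours. Then we will remeasure the trimers and overlay the earlier and later differences. Only features that keep their size and shape are candidates for changes in integral pigments.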